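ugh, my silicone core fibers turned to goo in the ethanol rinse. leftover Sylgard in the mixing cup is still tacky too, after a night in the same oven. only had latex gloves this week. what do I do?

The latex gloves are the likeliest culprit. Their sulfur compounds poison Sylgard's platinum catalyst, so the cores stayed liquid and ran together once the sheath dissolved.

Get nitrile or polyethylene gloves, replace the cups, stirrers, syringes and tubing you handled, and clean the needle and collector with isopropanol. Before spinning again, weigh out a fresh 10:1 mix, stir for two minutes and bake two small dabs at 100 °C for an hour, one on a scrap of latex. If only that one stays tacky, you have your answer. If both do, check the oven with a thermometer, then try a new kit, since yours may be old or contaminated.

The goo is a loss. Any unrinsed mat is worth a few hours at 120 °C, though poisoned silicone often never sets. From now on, check that the cup has cured and dip an offcut before rinsing the whole mat.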